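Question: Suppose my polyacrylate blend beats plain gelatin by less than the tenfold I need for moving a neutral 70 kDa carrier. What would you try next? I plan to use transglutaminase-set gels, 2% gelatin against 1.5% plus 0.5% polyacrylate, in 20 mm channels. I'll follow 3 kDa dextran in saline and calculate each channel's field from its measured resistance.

Best answer: Unequal conductivity would be most people's suspect, but your resistance measurements already account for it. Look instead at the gap between what you watch and what you want to move. An obstacle that barely touches a small traveller can dominate a large one's progress, and two materials seldom offer identical obstacles. Your gelatin probably restrains the carrier more than the blend does. A 3 kDa tracer would miss much of that difference, so a good blend could look inadequate.

Change the tracer before the recipe. Even in gels this dilute, mobility can drop with tracer size in gelatin and climb with it once polyacrylate is present. A fourfold lead at 3 kDa can be about twelvefold at 70 kDa, though reports are mixed and you should verify it. Measure 3, 10 and 70 kDa dextrans in both gels, using three or more channels each and an equal field-off period to correct for diffusion. Calculate a ratio for every size, and judge your tenfold target at 70 kDa.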